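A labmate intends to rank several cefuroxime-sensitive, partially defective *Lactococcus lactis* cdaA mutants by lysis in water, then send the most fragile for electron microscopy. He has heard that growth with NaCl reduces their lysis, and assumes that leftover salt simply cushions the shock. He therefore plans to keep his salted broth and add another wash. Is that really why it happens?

Salt-grown mutants of this kind lyse less even after washing, so he cannot rely on another rinse, and his ranking would rest on understated defects. The reason is unsettled. Salted growth may lower turgor, which would fit the fact that feeding glutamine, a source of the osmolyte glutamate, increases a fragile mutant's lysis. An altered cell wall could also account for it.

Either way, he should grow the mutants and the wild type in unsalted glucose-yeast extract broth, reserve salt for a rescue control, and choose the microscopy strain from the unsalted ranking.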